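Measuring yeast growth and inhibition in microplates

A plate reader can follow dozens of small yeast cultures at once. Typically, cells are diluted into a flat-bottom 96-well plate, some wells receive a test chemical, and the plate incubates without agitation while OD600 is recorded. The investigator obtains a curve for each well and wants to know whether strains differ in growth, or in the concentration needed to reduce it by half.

Seed enough cells to form a continuous lawn, which usually means log-phase yeast at a final OD600 near 0.01, as measured in a standard spectrophotometer. Far fewer might seem sufficient, since a thousand founders carry only 3% sampling error. Settled yeast divide in place, however, and sparse founders produce distinct microcolonies. Because the beam covers only part of the floor, their placement makes replicate curves diverge. Distrust starts of 0.001 or less until tested.

Fill wells to 200 µL, as smaller volumes encourage mounding. For treatments, add 100 µL of double-strength cells to 100 µL of double-strength chemical and pipette gently three to six times. Read every 15–30 minutes with shaking disabled, because simple agitation can clump cells.

The density and volume rest on limited evidence, and the error from patchiness is poorly quantified. Try several densities in at least four wells each, and keep the lowest that yields both uniform coverage and overlapping curves. Readers that truly keep cells suspended may allow less.

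After about a day, examine the floors, including treated wells that grew. Add cells if colonies are discrete. Increase the volume or read less often if there are mounds, and mix more gently and thoroughly if centers are hollow. Only then consider evaporation or dispensing faults.

For sensitivity, use ten twofold dilutions beginning at twice the concentration used on agar. Take every OD when the untreated wild type leaves exponential growth, usually at 16–20 hours, and divide by each strain's untreated value. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as the slope. Fits based on growth rate can conceal differences, since heavily inhibited wells provide no usable rate.

A single day may not reveal slight resistance. If a phenotype could depend on oxygen, confirm it in a shaken flask.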